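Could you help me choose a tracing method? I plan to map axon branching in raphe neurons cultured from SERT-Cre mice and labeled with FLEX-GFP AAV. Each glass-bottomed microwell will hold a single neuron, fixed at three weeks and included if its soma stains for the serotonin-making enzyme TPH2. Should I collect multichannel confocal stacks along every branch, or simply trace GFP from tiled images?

You are letting a conditional label vouch for every fiber, and switches of that kind are rarely fully off. To corrupt a map, though, the leftover expression needs other neurons whose axons can enter the picture. The intact raphe supplies plenty. After injection there, around 1–10% of labeled ascending axons can be non-serotonergic, which is why each terminal field needs confirming with serotonin and transporter staining.

Your wells have no second neuron. Every axon branch belongs to the one cell whose identity you will already have established, regardless of how its GFP came to be switched on. Extra channels along the branches would tell you nothing more about their origin. Use the tiled GFP images, and trace the whole arbor in each qualifying well.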